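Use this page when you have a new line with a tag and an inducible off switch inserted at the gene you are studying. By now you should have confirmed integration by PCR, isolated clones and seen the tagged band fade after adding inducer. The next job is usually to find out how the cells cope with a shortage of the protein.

1. Culture the unmodified parent alongside independent clones, each with and without inducer. This matters most, because the insertion may change expression by itself, making uninduced clones a misleading reference.

2. Collect at least three biological replicates at equivalent stages, since edited cells may develop at another pace.

3. Quantify the protein with a native antibody or targeted mass spectrometry, normalised for loading. Tag antibodies cannot detect the parental protein, and too little is known to predict your baseline from other genes.

4. Record B (uninduced clone / uninduced parent), r (induced clone / uninduced clone) and W = B × r, with uncertainties. W tells you whether there is any shortage. Keeping a quarter of a tripled baseline, for example, leaves three quarters of normal.

5. Verify that inducer does not affect the parent and that both protein assays agree on r, to catch drug and detection artefacts.

6. Compare phenotypes across all four conditions. With high B, a defect that induction eases points to overexpression. With W close to one, move to stronger depletion or conditional deletion. Healthy cells at low W may still depend on what remains.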